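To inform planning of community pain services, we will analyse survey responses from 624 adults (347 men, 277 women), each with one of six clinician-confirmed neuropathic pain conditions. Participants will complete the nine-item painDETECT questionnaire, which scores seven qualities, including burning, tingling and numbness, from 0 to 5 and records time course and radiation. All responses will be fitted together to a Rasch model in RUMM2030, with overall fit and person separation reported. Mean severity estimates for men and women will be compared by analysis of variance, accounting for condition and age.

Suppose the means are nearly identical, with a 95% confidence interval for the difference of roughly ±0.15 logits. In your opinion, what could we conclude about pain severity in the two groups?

The questionnaire responds to how strongly people report sensations such as burning, tingling and numbness, together with the pattern and spread of their pain. Its Rasch estimate therefore represents neuropathic symptom severity, which is related to overall pain intensity and disability but is not the same as either.

If the sexes actually differed in severity, equal means would require something to cancel that difference. The main candidate is differential item functioning, in which equally affected men and women answer particular items differently. A pooled calibration assumes this away, and good overall fit does not exclude it. Its effect is diluted across the scale, however. As a rough estimate, a substantial bias of 0.5 logits on one of the seven sensory items would shift the group comparison by about 0.07 logits. Hiding a difference of 0.3 logits would take around four such items, all biased in the same direction and opposing the true difference. Nothing here suggests that coincidence, and item differences by sex are easily inspected in RUMM2030. A uniform difference in reporting would escape that inspection, which is why the conclusion concerns reported symptoms.

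The time course and radiation items might also fit poorly, since pain patterns do not necessarily form a ladder of severity. They contribute little of the score range, though, and would more probably add noise than erase a sex difference. If they misfit, repeating the comparison with the seven sensory items would show whether it matters.

The reasonable conclusion is that men and women in this sample report very similar average neuropathic pain symptom severity, after accounting for age and condition. The interval makes differences much beyond 0.15 logits implausible, so this is positive evidence of similarity. It supports planning for comparable symptom severity among men and women with the same condition and age, while the numbers needing services must come from prevalence and access data.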